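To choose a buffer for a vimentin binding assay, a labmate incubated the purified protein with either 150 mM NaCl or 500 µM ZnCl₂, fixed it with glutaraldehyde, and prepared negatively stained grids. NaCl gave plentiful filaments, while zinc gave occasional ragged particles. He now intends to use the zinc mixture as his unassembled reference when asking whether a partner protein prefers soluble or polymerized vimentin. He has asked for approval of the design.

Approving this design could make binding to large bundles look like binding to soluble vimentin. Zinc can assemble the protein into fibres visible by light microscopy while leaving little on a grid, even after fixation. Poor adsorption or loss during blotting and washing is the likely reason, though this is untested. He should first examine the reference where it forms.

1. Prepare 10 µM vimentin in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT.
2. Pipette 5 µL onto a glass slide and stir in 5 µL of 1 mM ZnCl₂ with the tip. Make a positive control with 5 mM ZnCl₂, giving 2.5 mM final.
3. Cover and leave for about 15 minutes at room temperature. Do not wash, transfer or dry the sample.
4. Search wide fields by differential interference contrast for long, thick fibres, then zoom in.
5. Compare slides containing protein-free zinc, protein without added salt, and protein in 150 mM NaCl. The last may look blank because single filaments are unresolved, so retain the grids for that condition.
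6. Centrifuge parallel reactions at 100,000 × g for 30 minutes and run pellets and supernatants on a gel. A soluble reference should stay mainly in the supernatant.
7. Verify that fibres contain protein. Label vimentin for 15 minutes with a tenfold molar excess of FITC, desalt, mix 1:4 with unlabelled protein, and repeat the slide assembly for confocal imaging.
8. Probe for zinc in a separate, unlabelled drop by adding 1 mM Zinquin acid before covering. Excite near 360 nm and collect at 450–520 nm.
9. Treat a 500 µM zinc reaction with 1 mM TPEN for 30 minutes. Disorganized fibres and weaker Zinquin fluorescence argue against irreversible aggregation.

The evidence is strongest for hamster protein at 2.5 mM zinc, so he should titrate his own stock. If it bundles or pellets, he should use vimentin without added salt as the reference, after confirming that it stays soluble.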